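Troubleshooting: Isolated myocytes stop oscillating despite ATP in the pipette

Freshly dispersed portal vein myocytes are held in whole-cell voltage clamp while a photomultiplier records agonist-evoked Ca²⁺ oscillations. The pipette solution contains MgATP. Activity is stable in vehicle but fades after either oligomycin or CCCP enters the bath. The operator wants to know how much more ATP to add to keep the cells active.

Possible cause: ATP may already be sufficient. Synthase blockade can generate reactive oxygen species (ROS) that inhibit IP₃ receptor-driven activity, whereas CCCP collapses the mitochondrial potential. Extra ATP would not be expected to correct either.

Main test: Leave the pipette solution unchanged. Interleave cells with and without the antioxidant MitoTEMPO (10 µM), exposing them to vehicle, oligomycin (1 µM for 20 minutes) or CCCP (1 µM). Match recording times to allow for rundown. Quantify lost amplitude and frequency as 1 − after/before, average by animal and compare the antioxidant and control groups directly.

Supporting test: Load parallel cells with total ROS and superoxide indicators, since the latter can miss the change. Use pyocyanin and N-acetylcysteine as positive and negative references.

Reading the outcome: Selective relief of oligomycin's effect indicates an oxidative contribution. Relief of both suggests that ROS are shared. Without relief, confirm that ROS were suppressed, then measure ATP.

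Caution: Experience across labs is mixed, and dialysed cells may differ from intact arteries. Confirm the rescue on your rig.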